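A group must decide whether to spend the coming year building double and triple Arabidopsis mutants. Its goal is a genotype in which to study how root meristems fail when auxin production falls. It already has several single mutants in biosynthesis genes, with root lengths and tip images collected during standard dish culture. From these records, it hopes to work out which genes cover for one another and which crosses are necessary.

First regrow the single mutants vertically, with three days of darkness preceding four of continuous light. The reasoning starts from the fact that each recorded phenotype reflects both genotype and conditions. Horizontally grown wei8 (taa1) looks mild, yet this treatment produces gravitropic failure and meristem degeneration reminiscent of wei8 tar2. TAR2 is intact in both cases, so apparent redundancy depends on conditions. It follows that routine records cannot establish that crosses are necessary. Evidence beyond one laboratory's wei8 images is thin, so verify that wei8 and wild type diverge before choosing crosses.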